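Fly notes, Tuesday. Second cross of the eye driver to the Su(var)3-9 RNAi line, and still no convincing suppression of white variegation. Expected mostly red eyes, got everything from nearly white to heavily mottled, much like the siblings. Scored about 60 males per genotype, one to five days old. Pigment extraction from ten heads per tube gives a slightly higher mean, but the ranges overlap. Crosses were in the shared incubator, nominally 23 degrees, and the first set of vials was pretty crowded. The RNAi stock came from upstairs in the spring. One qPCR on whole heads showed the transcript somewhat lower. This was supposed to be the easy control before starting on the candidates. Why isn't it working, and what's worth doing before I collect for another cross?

My best bet is weak or late knockdown, with crowding and mixed ages blurring whatever effect there is. GAL4 is less active at 23 degrees, and the driver matters: GMR comes on behind the furrow, whereas eyeless acts earlier, while the disc cells are still dividing. Whole-head qPCR can't settle this, since it includes lots of tissue without the driver and samples the wrong stage. The other possibility is a poor hairpin or a stock that isn't what its label says.

The most useful test is to cross the reporter to a Su(var)3-9 mutant allele, which should suppress strongly as a heterozygote. Red eyes would put the blame on the driver or hairpin and give me my positive control. No suppression would point to the reporter stock or its background.

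Before collecting, I'll get the stock ID from upstairs, ask whether it has ever worked, and confirm the insert by PCR. If it's a long hairpin, UAS-Dicer-2 should help, and I'll order an independent line either way. I also need to check both transgenes for mini-white, which adds pigment of its own and makes siblings a poor comparison. The same driver crossed to an mCherry or luciferase hairpin in a matching vector and landing site is better.

Next time I'll use about five virgins and three males per vial, flip every two days, and run sets at 25 and 29 degrees with a logger beside them. Heat itself suppresses variegation, so each set needs its own controls. I'll keep the cross direction and Y chromosome source constant, age males to three or four days, score photographs blind, and extract pigment from at least four independent vials.

If the mutant suppresses but neither hairpin does, I'll try an earlier or ubiquitous driver, using the latter to check knockdown in larvae. The candidates can wait until this control is obvious by eye.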